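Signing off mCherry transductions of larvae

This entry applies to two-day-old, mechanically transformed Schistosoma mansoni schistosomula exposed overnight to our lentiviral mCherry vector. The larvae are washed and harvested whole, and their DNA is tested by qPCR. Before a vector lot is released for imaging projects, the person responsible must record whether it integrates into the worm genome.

The customary check is to block transduction with an antiretroviral, but that could condemn a good lot. Intact schistosomula can give undiminished signal despite integration, even with nevirapine, which requires no activation. Expect similar treated and untreated values.

1. Compare DNase-treated vector with an equal dose held at 65°C for two hours, because this control needs no drug uptake. Heating should leave early and late cDNA near background at 24–48 hours.
2. Preamplify with two independent vector–retrotransposon primer sets to enrich integrated copies. Divide the resulting qPCR copies by those in equally diluted, unamplified DNA. Active vector should clearly exceed heated vector.
3. Sequence junctions, because intact particles can deliver DNA that never integrates. Require the vector end plus at least 30 uniquely mapped host bases at mapping quality 30, deduplicate, and merge within 250 bases.
4. List separately the minority joining the vector's terminal CA directly to host DNA, because these indicate integrase activity.
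5. Release lots with heat-sensitive signal and authentic junctions. Evidence on the drugs is limited, so test sensitivity afresh in other stages.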